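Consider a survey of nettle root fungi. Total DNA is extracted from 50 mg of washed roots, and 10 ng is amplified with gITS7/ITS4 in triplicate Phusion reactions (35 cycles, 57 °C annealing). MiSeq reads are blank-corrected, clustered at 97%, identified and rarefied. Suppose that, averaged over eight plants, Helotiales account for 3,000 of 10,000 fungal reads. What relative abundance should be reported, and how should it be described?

We have 3,000 Helotiales reads over 10,000 fungal reads, which is 30%. Before writing that down, let's ask whether the host could have distorted it. Much of our 10 ng will be nettle DNA, and gITS7/ITS4 can amplify some plant ITS2, consuming reagents and sequencing capacity. But that competition mostly lowers the yield of all fungi together, and plant reads are excluded from our denominator. To turn a true 20% into 30%, the host would have to favour Helotiales over the other fungi by about 1.7-fold. Nothing here suggests such a selective effect. Lost depth would mainly cost us rare taxa, and 10,000 fungal reads are ample for a group this common.

Next, what are we counting? Fungi differ in ribosomal copy number, ease of extraction and amplification efficiency. Those differences could matter considerably if we claimed a share of biomass or cells, but they don't invalidate a stated share of reads. Washing also leaves some surface fungi, so the community is best called root-associated.

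We should report 30%, with wording such as: "Helotiales had a mean relative sequence abundance of 30% of fungal ITS2 reads in washed nettle roots (eight plants, gITS7/ITS4, after blank correction and rarefaction)." We can give the spread among plants alongside it and describe Helotiales as a major component of the detected root-associated fungal community.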